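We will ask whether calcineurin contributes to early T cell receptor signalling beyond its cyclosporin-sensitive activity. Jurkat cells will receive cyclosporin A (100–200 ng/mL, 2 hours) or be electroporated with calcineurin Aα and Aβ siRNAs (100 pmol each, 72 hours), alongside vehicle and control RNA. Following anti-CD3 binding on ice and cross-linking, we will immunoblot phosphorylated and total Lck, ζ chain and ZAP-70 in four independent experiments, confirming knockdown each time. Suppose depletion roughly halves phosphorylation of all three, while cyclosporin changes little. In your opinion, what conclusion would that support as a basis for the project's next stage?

I'll follow what happens to calcineurin in each arm. Cyclosporin enters the cell, binds cyclophilin and obstructs substrate access, leaving the calcineurin protein in place. The siRNAs remove the A subunits over days, taking away their binding surfaces as well as their catalytic activity. The two treatments can therefore legitimately give different answers.

Could the drug simply have failed to reach its target? The dose is roughly 80 to 170 nM, and even allowing for serum binding, two hours at that level normally blocks NFAT activation in Jurkat cells. Some phosphatase activity may remain, but knockdown is incomplete too. I doubt underdosing explains the contrast, and an NFAT dephosphorylation blot would confirm that easily.

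Next I follow the signal from receptor to band. Both arms pass through the same cold binding, cross-linking and lysis, control RNA accounts for electroporation, and the total blots would reveal loss of Lck, ζ or ZAP-70. What does differ is time, since 72 hours of depletion could alter something upstream, such as surface CD3 or CD45. A large change with all three totals preserved seems less likely, but it limits how firmly I can call the effect direct.

Finally, Jurkat cells lack PTEN and have abnormal phosphoinositide signalling. That background is shared by both arms and acts mainly downstream of these phosphorylations, so I see no particular reason for it to manufacture the difference. It affects how far I would generalise before trying primary cells.

I would conclude that calcineurin supports early receptor signalling in Jurkat cells through a function that acute cyclosporin treatment does not block, which is a sound basis for proceeding. A scaffolding role is the leading hypothesis, though catalytic independence is not yet shown. I would next rescue with siRNA-resistant wild-type and phosphatase-dead calcineurin A, checking surface CD3 and Lck recruitment to the receptor.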